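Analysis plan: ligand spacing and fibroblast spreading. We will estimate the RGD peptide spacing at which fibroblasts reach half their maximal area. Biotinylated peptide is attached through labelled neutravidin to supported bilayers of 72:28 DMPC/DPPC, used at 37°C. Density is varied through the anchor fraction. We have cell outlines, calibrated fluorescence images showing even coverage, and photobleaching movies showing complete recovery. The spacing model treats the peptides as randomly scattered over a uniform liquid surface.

The model's assumption will be tested before any spacing is calculated. Although this blend should be melted as bare lipid, neutravidin binding can apparently produce gel domains too small to see optically. Anchors moving around them would still recover fully, yet would occupy less area than the model assumes.

1. We will prepare the working blend, neighbours containing 60%, 80% and 90% DMPC, and a pure DMPC reference. Support, temperature and anchor fraction will be matched within each comparison, and fluorescence will confirm similar protein loading.

2. We will image each bare working bilayer by atomic force microscopy at 37°C in 3 µm fields, add neutravidin in the liquid cell at the assay loading, and image again after an hour. These paired images take priority over everything else, because a bare scan cannot reveal what coupling creates.

3. We will apply a brief, uniform circular bleach to the labelled protein on every composition. The mobile fraction is R = (final − postbleach)/(prebleach − postbleach), and D = 0.224w²/t, with w the radius and t the recovery half-time.

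4. Both quantities will be plotted against composition. D on the fluid plateau with R near one will count as consistent with one phase. Reproducibly lower D with R near one will suggest obstacles, and a fall in both will indicate disconnecting fluid.

5. To distinguish domains from protein clusters, we will image the coated reference and test whether features vanish on warming and return on cooling.

6. Spacing will be fitted only for surfaces that stay free of domains and lie on the plateau. Otherwise, we will report average ligand density on connected fluid that may contain gel, and repeat the spreading assay well inside the plateau.

The gel interpretation is indirect and its mechanism is unknown, so all boundaries will come from our own surfaces.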